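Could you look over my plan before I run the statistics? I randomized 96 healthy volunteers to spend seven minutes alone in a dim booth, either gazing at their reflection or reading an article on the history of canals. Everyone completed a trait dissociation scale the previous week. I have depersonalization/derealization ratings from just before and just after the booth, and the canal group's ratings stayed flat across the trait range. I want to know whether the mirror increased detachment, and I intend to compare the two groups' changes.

Go ahead with that comparison. It can mislead when controls passively watch something, such as a nature video, alone in dim light. That can itself raise detachment in people with average or high trait dissociation and hide part of the mirror's effect. Your controls read factual material and their ratings held steady, so the concern does not apply.

Fit condition × time × trait dissociation with a random intercept for each volunteer. Report the difference in change, with its confidence interval, as the effect of mirror gazing on detachment.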